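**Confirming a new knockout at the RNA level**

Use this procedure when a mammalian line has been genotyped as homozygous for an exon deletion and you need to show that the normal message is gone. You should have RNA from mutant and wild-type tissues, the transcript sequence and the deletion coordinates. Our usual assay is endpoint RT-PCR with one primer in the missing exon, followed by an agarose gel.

A true null can give a band of wild-type size. Retrocopies, which are spliced mRNAs reinserted elsewhere as DNA, survive the deletion and may produce RNA bearing both primer sites. Junction-spanning primers cannot exclude them. The essential tasks are to search first and then identify the product by its sequence.

1. Search the genome with the spliced mRNA for intronless matches. Include other genes' introns and alternative assemblies, because copies are easily missed. Without sequence resources, try intron-spanning primers on genomic DNA, where a cDNA-sized product suggests a copy.
2. Align all matches with the parent, including untranslated regions, to find differences. Select a restriction site present only in the parental amplicon, or place primer 3' ends on distinguishing bases.
3. Amplify from DNase-treated RNA with and without reverse transcriptase. This establishes that the template is RNA, although it cannot identify the locus.
4. Run digested and undigested products from both genotypes. Wild-type tissue expressing both sources gives fragments plus an uncut band, whereas a null gives only the uncut band. Loss of the fragments shows that the intact message is gone.
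5. Digest pure parental product in parallel, because incomplete cutting mimics a copy. Heteroduplexes in mixed products can also resist the enzyme.
6. Sequence several clones from knockout bands, since multiple copies may contribute. Match variants to genomic loci to exclude polymerase errors. Parental sequence suggests contamination, misgenotyping or incomplete deletion.
7. Amplify with primers outside the deletion, because the first assay misses exon-skipped transcripts.
8. Use cap-dependent 5' RACE if you need to know whether a copy makes its own capped transcript.

Without a transcribed copy matching your primers, expect blank knockout lanes. Evidence on how often copies interfere is thin, so check each gene. Finding copy RNA does not tell you whether it makes protein or compensates for the loss.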